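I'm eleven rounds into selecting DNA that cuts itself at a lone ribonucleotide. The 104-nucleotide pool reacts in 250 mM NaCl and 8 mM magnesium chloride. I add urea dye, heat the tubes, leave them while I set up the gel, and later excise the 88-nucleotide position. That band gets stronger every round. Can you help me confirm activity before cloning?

Most people would first omit magnesium, but folding can depend on metals too. Carried-over salt lets intact guanine-rich strands refold within minutes of cooling and travel with product, even through urea.

Instead, quench with 16 mM EDTA, ethanol-precipitate, and wash with 70% ethanol. Redissolve in 7 M urea and EDTA without added salt, heat at 90 °C for five minutes, and load immediately. Clone only once you detect both the 88- and 16-nucleotide fragments. If the band proves mostly intact, restart from an early pool using this workup.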